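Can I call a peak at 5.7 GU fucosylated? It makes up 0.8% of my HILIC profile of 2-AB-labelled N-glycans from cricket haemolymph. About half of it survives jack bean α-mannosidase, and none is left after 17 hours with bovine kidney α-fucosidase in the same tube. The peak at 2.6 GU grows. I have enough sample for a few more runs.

You cannot yet, because that position also fits a four-mannose glycan capped with GlcNAc. Your fucosidase may hold up to about 0.2% β-N-acetylglucosaminidase, plausibly enough over 17 hours to remove the cap so that mannosidase yields the same 2.6 GU product. Spend one aliquot on glucosaminidase alone and compare it with undigested sample. Movement to about 5.2 GU indicates terminal GlcNAc. Spend another on mass spectrometry, which separates added GlcNAc (203.08 Da) from fucose (146.06 Da). Count the peak as fucosylated only if its mass includes fucose.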